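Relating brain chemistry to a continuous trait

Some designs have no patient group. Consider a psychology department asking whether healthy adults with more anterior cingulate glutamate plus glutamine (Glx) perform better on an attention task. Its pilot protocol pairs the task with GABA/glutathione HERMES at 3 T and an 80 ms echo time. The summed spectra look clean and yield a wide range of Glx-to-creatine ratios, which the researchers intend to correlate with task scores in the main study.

A wide range helps a correlation only when it reflects real differences between people. In adults, Glx from the sum commonly has a coefficient of variation (CV, SD/mean) of a fifth to a quarter. The GABA difference spectrum, built from exactly the same transients, gives nearer a seventh, and short-TE PRESS gives under a tenth. Extra spread in the same individuals points to measurement noise, which weakens correlations. Sum estimates may also depend on linewidth, which could create an association if inattentive volunteers fidget and produce broader peaks.

Switching spectra does not settle the matter. Neither HERMES measure reliably sorts individuals as PRESS does, and linear recalibration leaves a correlation unchanged. The most valuable step is therefore to add short-TE PRESS at the same location and base the main test on it. Where that is impossible, label the work exploratory, commit beforehand to the difference spectrum, and use the sum only to assess sensitivity. Keep the estimates unpooled.

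Next, before linking task scores, find each measure's CV and its correlation with linewidth within each region and scanner. Examine frequency drift, which modifies the Glx signal in the difference spectrum. Then check whether poor performers have worse spectra, and adjust the association for linewidth and scanner.

Size the correlation study with allowance for measurement error. Any planned two-group contrast requires approximately 16 × (CV/d)² participants per group for 80% power at two-sided α = 0.05. Express both the relevant spectrum's CV and the expected difference d as percentages.

Finally, use participants with both acquisitions to estimate a consistency intraclass correlation and a partial Spearman correlation controlling for linewidth. Regress their percentage differences on their pair means, where a slope suggests level-dependent bias. Replacement of PRESS requires consistency above roughly 0.75.

This guidance derives from Siemens systems and Osprey fitting, without ground truth or repeat scans. Results from other groups are mixed, so confirm the pattern locally.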